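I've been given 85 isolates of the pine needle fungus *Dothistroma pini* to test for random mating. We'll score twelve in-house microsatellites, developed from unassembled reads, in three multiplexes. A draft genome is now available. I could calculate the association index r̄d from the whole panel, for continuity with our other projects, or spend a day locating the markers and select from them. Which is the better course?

These markers came from fragments with no known addresses. Items drawn from an unordered collection can turn out to be pieces of the same thing, and counting them separately manufactures agreement.

If two of our primer pairs amplify one region, their alleles will be inherited jointly but permuted separately. That would raise r̄d and could make a sexual population look clonal, even after clone correction. The related *Lecanosticta acicola* has this problem: MD11 lies within MD1 and MD6 overlaps MD10, reducing ten markers to at most eight independent loci. For our panel it is only a suspicion, which alignment can check.

I'll spend the day. I'll align the primers or flanking sequences to the draft, group any nested, overlapping or adjacent markers, and keep one per group, favouring reliable scoring. Different contigs don't guarantee independence, so I'll also inspect `pair.ia` for outstanding pairs, treating their removal as a sensitivity analysis. Once the marker list is settled, I'll define genotypes from it, clone-correct and test with 999 permutations.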